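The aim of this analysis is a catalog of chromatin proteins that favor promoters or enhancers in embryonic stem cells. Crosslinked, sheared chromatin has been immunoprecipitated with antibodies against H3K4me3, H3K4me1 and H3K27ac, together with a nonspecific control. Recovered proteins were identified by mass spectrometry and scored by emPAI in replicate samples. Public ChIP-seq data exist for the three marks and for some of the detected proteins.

Flag all PRC1 and PRC2 subunits by identity, and treat their assignments as unreliable regardless of score. Recovery with a histone antibody depends on the marks throughout the chromatin a protein occupies. Polycomb peaks may be annotated as promoters, yet the proteins extend over broad surrounding regions with similarly little H3K4me3 and H3K4me1. We therefore expect near ties, with PRC2 falling just on the H3K4me1 side. Simply taking the larger score would misfile it under enhancers.

The analysis will proceed in this order.

1. We will average replicate emPAI values and require at least fivefold enrichment over the control.
2. We will record H3K4me3/H3K4me1 for each protein, provisionally assigning ratios above one to promoters and ratios below one to enhancers.
3. We will apply the Polycomb flag, including to PRC1 subunits that favor H3K4me3. Flagged enhancer calls will be reported as possible binding around repressed promoters. Consistency across replicates or complex members will not lift a flag, since all sample the same regions.
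4. Other near ties will be labeled ambiguous, without implying occupancy of both element types.
5. For proteins with emPAI of about 0.1 or more, we will roughly rank the activity of their bound regions as emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)]. A low value with a near tie fits repressed promoters but does not establish them.
6. Where ChIP-seq exists, we will correlate binned protein signal with each mark and inspect whole bound regions plus several kilobases of flank. The margins of incorrect calls will set our near-tie cutoff. Accuracy will be given for each class, both including and excluding Polycomb.

Support for this pattern is limited to a narrow set of stem cell conditions and supplies no universal cutoff, so the last step will test it in our material. Whether other broadly spreading proteins behave alike is untested. We will describe accepted calls as preferences, since true enhancer binders often occupy promoters too.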